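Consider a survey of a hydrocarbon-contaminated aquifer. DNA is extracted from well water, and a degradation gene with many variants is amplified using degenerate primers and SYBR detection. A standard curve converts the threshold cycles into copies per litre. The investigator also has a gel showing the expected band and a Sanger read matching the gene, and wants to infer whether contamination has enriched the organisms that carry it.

The usual reasoning treats the count as conservative because primers miss variants, but it omits what they wrongly amplify. Let T be true copies, r the fraction extracted and amplified, and U the unrelated product in copy equivalents. Since SYBR detects both products, the apparent count is roughly

A = rT + U.

Thus A exceeds T whenever U outweighs the losses. Neither check limits U, since equal lengths migrate together and numerous rare sequences barely register in Sanger sequencing.

Separating the terms requires identifying individual molecules. Deep-sequence products from high, low and uncontaminated wells, and classify reads using a general database and a reference tree. Then

f = target reads / all quality-filtered reads,

and fA approximates rT if reads represent the original signal. Purification and reamplification weaken that assumption, making fA a sensitivity check only. Calculate it with unresolved reads included as target, then excluded.

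Clean water also generates signal, so enrichment requires fA to exceed its value in local uncontaminated wells. If that fails, or f is small, redesign primers from confirmed local sequences and retest.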